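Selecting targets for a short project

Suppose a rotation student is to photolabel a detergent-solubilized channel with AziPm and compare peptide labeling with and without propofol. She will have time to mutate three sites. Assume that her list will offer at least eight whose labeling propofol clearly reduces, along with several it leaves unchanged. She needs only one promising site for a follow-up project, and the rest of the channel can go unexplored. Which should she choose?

She should choose among the protected sites. Requiring protection can lose a lead when the aim is a complete map, as with the unprotected S6 adduct beside a probable propofol site in detergent-solubilized HCN1. Here, protected candidates already outnumber the sites she can test, and missing another is acceptable. She should apply the usual filter, set aside the unchanged adducts, and favor sites that label at low probe concentration and plateau. After demoting any in domains known to be dispensable for the propofol response, she should mutate the best three.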